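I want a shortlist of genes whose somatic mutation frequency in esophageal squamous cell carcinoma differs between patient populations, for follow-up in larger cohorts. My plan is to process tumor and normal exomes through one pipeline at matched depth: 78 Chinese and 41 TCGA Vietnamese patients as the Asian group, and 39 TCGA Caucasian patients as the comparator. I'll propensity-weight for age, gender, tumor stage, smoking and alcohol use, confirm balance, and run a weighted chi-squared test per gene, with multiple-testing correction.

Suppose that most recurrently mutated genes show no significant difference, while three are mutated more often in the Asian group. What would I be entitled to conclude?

A somatic mutation must first be present in enough of the sampled DNA to be detected. Stromal cells dilute it, and matching depth does not match tumor purity. To create a significant difference against only 39 comparators, however, dilution would have to hide mutations in a large share of them, since the gap needed is roughly 20 to 30 percentage points. TCGA specimens were screened for tumor content, and such losses should affect many genes together, so this is an unlikely explanation for three isolated differences.

The mutant fragment must then survive capture and sequencing. The Chinese and TCGA libraries were prepared separately, and a shared pipeline cannot recover an exon that one kit missed. This could produce a gene-specific difference, but only if much of that gene's mutated sequence were poorly covered in the comparator. That is uncommon for well-covered cancer genes and easily checked. The Vietnamese patients also provide a useful comparison, because they share TCGA processing with the Caucasian patients.

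Finally, the call must be distinguished from inherited variation. Ancestry-specific variants could masquerade as somatic mutations if filtering depended on population databases, but each patient's matched normal removes nearly all of them. The residue should be far too small to create a gap of this size.

The three genes are therefore a legitimate shortlist: they are more often detectably mutated in these Asian patients after adjustment for the five measured covariates. Each should be reported with its weighted frequencies, its coverage, and separate Chinese and Vietnamese frequencies, with priority given to genes elevated in both. The result does not establish ancestry as the cause, since diet and other regional exposures vary with population. Nor does it show that the remaining genes have equal frequencies, because moderate differences would be missed. Taking the three into larger cohorts is justified.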